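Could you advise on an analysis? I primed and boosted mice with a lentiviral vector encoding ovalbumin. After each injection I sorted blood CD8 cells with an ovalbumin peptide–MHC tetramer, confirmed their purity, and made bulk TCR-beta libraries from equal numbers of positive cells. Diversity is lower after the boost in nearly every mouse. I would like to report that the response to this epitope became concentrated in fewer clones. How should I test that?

Your paired comparison is suitable. Empty-vector controls become necessary when libraries contain unsorted T cells, because responses to the vector preparation can lower diversity as much as the vaccine does. You sequenced tetramer-positive cells, so those unrelated expansions were largely removed at the sorter.

Downsample to equal depth and compute D = exp(−Σ p ln p), where p is each clonotype's frequency. Calculate log10(D_boost/D_prime) per mouse, and report the mean with its confidence interval. An interval wholly below zero supports narrowing of this epitope's repertoire after boosting.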